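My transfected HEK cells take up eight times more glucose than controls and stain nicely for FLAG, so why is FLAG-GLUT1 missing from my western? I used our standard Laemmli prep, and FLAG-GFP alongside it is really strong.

My best bet is that your standard prep includes boiling. GLUT1 has twelve transmembrane helices and aggregates when heated in SDS, so it barely enters the gel, while soluble GFP is unaffected. Your uptake and staining already show that it's expressed.

Make fresh lysate, since aggregation is largely irreversible. Split it in Laemmli with 50 mM DTT, leave half at room temperature for 30 minutes and boil the rest. Run them side by side and transfer with the stacking gel attached. A band only in the unheated lane, perhaps with signal in the boiled well, settles it.

If you already skip boiling, or both lanes are blank, consider these:

- GLUT1 may be in the pellet you discard. Extract in RIPA or 1% DDM for 30 minutes on ice, and blot both pellet and supernatant. If you lyse directly in Laemmli, sonicate briefly to shear the DNA.
- Glycosylation may be spreading it into a faint smear around 45 to 65 kDa. PNGase F should sharpen it to roughly 40 kDa, but skip the kit's boiling step.
- It may be transferring poorly. Try wet transfer to PVDF with 10% methanol and 0.02% SDS.

If it's still missing, probe unheated lysate with an antibody against GLUT1 itself, with untransfected cells alongside to show the endogenous level.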